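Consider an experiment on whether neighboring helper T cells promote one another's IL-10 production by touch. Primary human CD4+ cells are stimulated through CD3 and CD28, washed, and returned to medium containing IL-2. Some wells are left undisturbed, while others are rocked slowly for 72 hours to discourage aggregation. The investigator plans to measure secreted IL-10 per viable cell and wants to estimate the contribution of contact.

Activated CD4+ T cells can lose surface CD25 and ICAM-1 under prolonged gentle agitation, even in medium supplemented with IL-2. One untested explanation is that clusters provide local signals which the medium cannot replace. Rocked cultures should therefore be expected to have a lower activation baseline, and simply subtracting their output from that of static cultures may exaggerate the direct role of contact.

The baseline must be measured before the cytokine is interpreted. Divide each donor's activated cells between identical plates, matching volume and density. Stain for both markers at division, at about 48 hours and at harvest. Include fluorescence intensity for the entire live, single-cell population, since dimmer cells may remain inside a positive gate. For each donor and marker, find d = log2(rocked intensity / static intensity).

Where d is negative, with clustering reduced and viability intact, describe any IL-10 difference as the joint result of movement, contact and activation. Static wells with LFA-1 blocked offer a separate test of contact.

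This prediction rests on sparse evidence, and experience differs between laboratories. Confirm its direction and size in a preliminary run.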